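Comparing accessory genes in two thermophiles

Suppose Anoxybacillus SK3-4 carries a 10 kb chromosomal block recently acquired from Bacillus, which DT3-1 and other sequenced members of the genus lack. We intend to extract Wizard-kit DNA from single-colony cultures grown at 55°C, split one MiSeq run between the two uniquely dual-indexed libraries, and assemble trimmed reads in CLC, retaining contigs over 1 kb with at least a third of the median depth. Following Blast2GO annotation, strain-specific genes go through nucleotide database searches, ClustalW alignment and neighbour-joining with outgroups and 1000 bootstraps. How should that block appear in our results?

The block should appear as a run of roughly ten adjacent genes present in SK3-4 and absent from DT3-1, with their closest nucleotide matches in Bacillus. In the trees, the SK3-4 copies should sit within or beside the donor lineage, usually with strong bootstrap support for genes long enough to be informative. Housekeeping genes will still group SK3-4 with Anoxybacillus.

A recent transfer leaves little time for divergence, so identity should be high if a close relative of the donor has been sequenced. GC content and codon usage may also differ from the surrounding chromosome. Because other Anoxybacillus genomes lack the block, they will contribute no orthologues to those trees.

Could stray Bacillus DNA picked up during sequencing give the same picture? It would have to reach a third of the median depth to survive your filter. Two genomes of about 3 Mb sharing a standard MiSeq run should each get roughly hundreds-fold coverage, far above what reagent traces or run carryover would supply. Single-colony cultures and unique dual indexes further limit mixing, so contamination is not a realistic explanation here.

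The block should have about the same depth as the rest of the chromosome and will usually lie inside a longer contig, flanked by ordinary Anoxybacillus genes. If repeats at its ends break the assembly, it will form its own contig, comfortably above your 1 kb cutoff.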